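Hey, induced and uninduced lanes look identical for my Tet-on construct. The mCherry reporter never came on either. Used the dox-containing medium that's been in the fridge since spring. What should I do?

Make fresh dox medium and repeat the induction. Doxycycline degrades in medium, so a bottle stored since spring is the likeliest culprit, and losing both your protein and mCherry fits a failure to induce.

Dissolve doxycycline hyclate powder at 1 mg/mL in water, filter sterilize it and freeze small aliquots at −20 °C, protected from light. Add it to fresh medium on the day of use. Try 0, 0.1, 0.5 and 1 µg/mL, look for mCherry at 24 and 48 hours, and harvest at 48 hours. For longer inductions, replace the dox every two days. If you can borrow a working Tet-on line, treat it alongside, since it will tell you whether any remaining problem lies with the dox or your cells.

If fresh dox does nothing, check that the cells have rtTA. Some vectors carry it, but others need a second plasmid or a line that already expresses it, and TetR lines such as T-REx won't activate a TRE promoter. The quickest test is to transfect rtTA into one well and add dox. If that turns red, the transactivator was missing or too low.

The next possibility is that the construct never got in or has been silenced, which is common after long passaging. Thaw an early vial and keep it under selection, or include a constitutive GFP control if you're transfecting transiently. You can also put the construct and rtTA into HEK293T cells with fresh dox. Red cells there mean the plasmid works and you should remake your line, while no signal despite good transfection means it's time for whole-plasmid sequencing.

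Use mCherry as your readout until induction works, and save yourself the blots. If the cells turn red but the lanes still match, blot for the tag if you have one, as a target antibody may be showing you mostly endogenous protein.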